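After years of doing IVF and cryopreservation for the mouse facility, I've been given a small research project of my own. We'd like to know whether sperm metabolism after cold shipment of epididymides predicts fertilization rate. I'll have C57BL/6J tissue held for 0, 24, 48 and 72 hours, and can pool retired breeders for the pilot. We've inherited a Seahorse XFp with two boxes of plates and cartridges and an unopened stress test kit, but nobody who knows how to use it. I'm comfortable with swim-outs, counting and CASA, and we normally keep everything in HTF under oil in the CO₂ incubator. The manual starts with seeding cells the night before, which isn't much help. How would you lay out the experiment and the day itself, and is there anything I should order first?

Run one plate per storage time (six sperm wells, two blanks), with CASA and IVF from the same suspension, aiming for three independent pools each. Testing prediction will later need individual males.

Sperm needn't be attached. Load about 8 million per well (at least two males per plate), since only 2 µL is measured. Mixing restores oxygen between readings.

Order ingredients for bicarbonate-free HTF with 5 mM HEPES. Check your calibrant supply and expiry dates.

Hydrate the cartridge overnight at 37°C without CO₂.

On the day, load drugs and calibrate during swim-out. Spin sperm in uncoated wells (1,300 × g, one minute per orientation) and resuspend in 200 µL, without oil. Cycle two minutes mixing, one waiting and three measuring. Measure baseline, then oligomycin (5 µM final), FCCP and rotenone/antimycin (1 µM each). Afterwards, mix, count and divide rates by the sperm in 2 µL.

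First, use fresh sperm to titrate loading for your strain, checking oxygen recovery, and FCCP (0.25 to 2 µM), keeping BSA constant because it binds FCCP.

Check stored sperm for settling, which inflates rates. If they settle or yields are low, attach 0.25 to 1 million per well throughout (0.5 mg/mL concanavalin A coating, 300 × g, two minutes).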